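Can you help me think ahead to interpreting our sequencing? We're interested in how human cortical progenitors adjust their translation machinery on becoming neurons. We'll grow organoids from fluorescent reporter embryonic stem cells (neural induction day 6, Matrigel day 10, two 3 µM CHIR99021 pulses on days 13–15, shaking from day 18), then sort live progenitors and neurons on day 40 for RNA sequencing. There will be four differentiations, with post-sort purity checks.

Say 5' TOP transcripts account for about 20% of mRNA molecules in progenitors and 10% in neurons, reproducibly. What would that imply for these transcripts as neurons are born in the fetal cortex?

A fall from 20% to 10% describes a share of the mRNA pool, so the first consideration is whether the pool itself changes. TOP copies per cell would be unchanged if neurons contained twice as much mRNA as progenitors. Large, mature neurons can be RNA-rich, but day-40 neurons are young and small, and the progenitors are growing in preparation for division. A doubling is therefore unlikely. A real fall per cell is the better reading, although its size would require spike-ins added to counted cells.

Dissociation and sorting could also contribute, since neurons lose their processes and the ribosomal protein mRNAs within them. To halve the share, however, more than half of all neuronal TOP transcripts would have to be lost while other messages were largely spared. Most mRNA in young neurons lies in the cell body, making this an unlikely explanation.

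The remaining issue is transfer from culture to fetus. Rich medium and limited oxygen in the organoid interior can alter mTOR signalling, which controls TOP translation and can influence transcript stability. This could shift the size of the difference. Yet both populations come from the same organoids, and reduced investment in ribosome production is an expected accompaniment of leaving the cell cycle. Culture is unlikely to have created the entire contrast.

Provided the fractions show cortical identity, which FOXG1, EMX1 and related markers in the same data will establish, the result supports a decline in the TOP share of mRNA as fetal cortical progenitors become neurons, probably with fewer copies per cell. Twofold is the organoid estimate, and the fetal magnitude can be checked in fetal cortical expression data. Because the sorted neurons span a range of ages, the decline cannot be placed precisely at their birth. Whether translation or ribosome content falls in proportion would require ribosome profiling or protein measurements.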